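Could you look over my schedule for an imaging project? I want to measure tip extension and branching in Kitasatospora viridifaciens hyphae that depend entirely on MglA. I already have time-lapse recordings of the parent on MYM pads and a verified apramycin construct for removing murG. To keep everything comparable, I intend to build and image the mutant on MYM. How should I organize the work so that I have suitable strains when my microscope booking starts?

Keep MYM for imaging, but build the strain on high-sucrose L-phase medium (LPMA, 20% sucrose). The main risk to your schedule is having no mutant at all. Selection on MYM can fail to recover a murG deletion despite MglA, although the finished strain grows normally on it.

First, plate the conjugation on LPMA at 30°C and overlay after about 20 hours with apramycin at 50 µg/mL and nalidixic acid. Allow one to two weeks, treating these timings as starting points. The evidence is only qualitative, so include MYM selection plates to check the difference yourself.

Next, budget time for restreaking on LPMA until you find resistant colonies that have lost the backbone. Moving earlier would put the actual loss of murG back on MYM. Use sensitive PCR to exclude intact copies among the multiple chromosomes.

Finally, shift several independent mutants promptly to MYM, since extended osmotic stress can favor wall-free variants. Check hyphae and sporulation against the parent after about seven days. Image from these MYM cultures, which gives you the matched conditions you wanted.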